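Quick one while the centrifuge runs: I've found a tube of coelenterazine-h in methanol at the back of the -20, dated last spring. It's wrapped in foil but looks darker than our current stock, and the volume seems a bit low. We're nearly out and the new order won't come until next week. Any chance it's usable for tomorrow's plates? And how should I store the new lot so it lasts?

It may still give light, but I wouldn't trust it for important plates without a test. Darkening suggests oxidation, and the low volume suggests methanol has evaporated, which also deepens the color and leaves the concentration unknown.

Test it today on spare luciferase-expressing cells, running old and current stock at the same nominal concentration, typically 5 µM. Include cell-free wells for background and a known agonist, and follow for as long as your usual read. If the counts are comfortably above background and the baseline ratio and agonist response match, go ahead. Somewhat dimmer is tolerable for BRET because it's a ratio, but use one stock for the whole experiment.

If it's much dimmer or noisier, adding more is a poor rescue, since you also add methanol and breakdown products. Save the good stock for the essential wells, borrow some, or postpone.

Keep the new lot dry, dark and at -20 °C or below until needed, and let the vial warm before opening. Dissolve it at 1 to 5 mM in ethanol or methanol, ideally acidified, and avoid DMSO, which promotes oxidation. Store single-use aliquots at -80 °C in O-ring screw-cap tubes, under argon or nitrogen if available. Dilute into buffer only on the day, and mark the liquid level on each tube so evaporation is obvious.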